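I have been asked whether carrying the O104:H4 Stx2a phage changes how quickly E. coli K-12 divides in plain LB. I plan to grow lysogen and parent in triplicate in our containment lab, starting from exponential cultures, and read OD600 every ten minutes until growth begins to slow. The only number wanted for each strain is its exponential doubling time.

This strain and medium make me pause, because some K-12 lysogens of this phage lose OD early in stationary phase in LB, even without an inducer. By 24 hours they have only about a tenth to a third of the parent's OD, probably because the prophage induces and lyses cells. If I needed overnight yield, I would want the entire curve and a comparison of phage copies per chromosome at the start and finish.

But the request covers exponential doubling time alone. The interval I will fit ends before that decline begins, and a later loss of OD cannot alter the earlier slope.

So the usual calculation applies. I will subtract the LB blank, plot the natural logarithm of OD against time, and select the straight stretch within the instrument's linear range. Its slope is the growth rate, μ, and the doubling time is ln(2)/μ. I will fit each replicate separately and send back the mean and standard deviation for both strains, without extending the run.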